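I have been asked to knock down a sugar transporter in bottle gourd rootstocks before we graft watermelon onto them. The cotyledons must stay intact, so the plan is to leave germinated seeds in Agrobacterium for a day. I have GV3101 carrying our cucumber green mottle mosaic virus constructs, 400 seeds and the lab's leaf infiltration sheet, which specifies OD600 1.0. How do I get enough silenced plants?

Most people would follow that sheet, then add vacuum if few plants responded. But over a whole day of contact, silencing tends to peak at a much lower density, and 1.0 could cost me most of my silenced seedlings. Stress or plant defences may be responsible, though neither is proven.

I will therefore start at OD600 0.4. After about 24 hours of growth with antibiotics at 28°C, the cells go into 10 mM MES, 10 mM MgCl2 and 100 µM acetosyringone. Stock volume is final volume × 0.4 / stock OD600, so 50 mL takes 10 mL of a stock at 2.0. I will soak for one day and sow, without vacuum, wounding, surfactant or antioxidants.

The evidence for that exact optimum is thin, so I will check our cultivar in replicate batches at 0.2, 0.4, 0.6, 0.8 and 1.0, counting survivors and usable silenced plants per seed treated. Phytoene desaturase (PDS) controls should show true-leaf bleaching at about three weeks. Density-matched empty-vector plants will expose pallor from inoculation itself, and RT-qPCR on hypocotyls at grafting age will measure transporter knockdown.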